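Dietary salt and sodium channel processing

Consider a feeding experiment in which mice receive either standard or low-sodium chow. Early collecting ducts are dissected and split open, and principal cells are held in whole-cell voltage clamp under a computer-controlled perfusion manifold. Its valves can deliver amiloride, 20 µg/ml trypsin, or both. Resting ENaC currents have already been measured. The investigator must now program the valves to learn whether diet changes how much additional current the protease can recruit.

Program alternating amiloride application and complete washout in two-minute cycles throughout. With trypsin arriving at time zero, divide each cell's amiloride-sensitive current at +3 minutes by that at −1 minute. Then subtract the mean of the same ratio from mock-treated cells on the same diet.

A program that waits for a steady response misleads in two ways. The trypsin response crests at roughly 3–5 minutes and then fades, while collecting duct currents also creep upward unaided. Fixed timing catches the response early and makes that creep subtractable. These times come from one laboratory, so confirm them in pilot recordings.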